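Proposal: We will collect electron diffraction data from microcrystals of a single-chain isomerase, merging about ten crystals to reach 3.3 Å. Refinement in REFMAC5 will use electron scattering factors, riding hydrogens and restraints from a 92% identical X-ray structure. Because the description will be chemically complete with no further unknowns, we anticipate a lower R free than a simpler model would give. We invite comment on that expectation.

Review: The forecast treats a lack of further unknowns as a guarantee. Components calculated from the rest of a model still take part in its refinement, and they can leave its predictions better or worse.

The components in question are the hydrogens. Against X-ray data at worse than 3 Å, they usually worsen R free in REFMAC5 by roughly half a percentage point. Since the cause is unidentified, I can't say whether this extends to electrons, for which hydrogen scatters relatively more strongly. I would suspect a small loss, and the proposal risks promising a gain that turns out to have the opposite sign.

Replace the forecast with a test. Take MAKE HYDROGEN NO as the baseline, with automatic weighting. Refine for 40 cycles under the homologue restraints, and afterwards for 20 under jelly-body restraints alone, at sigma 0.01. Run the same sequence with hydrogens, from the same coordinates and with the same free reflections. State that hydrogens will be retained only if they lower R free, or relieve enough clashes to justify a rise.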